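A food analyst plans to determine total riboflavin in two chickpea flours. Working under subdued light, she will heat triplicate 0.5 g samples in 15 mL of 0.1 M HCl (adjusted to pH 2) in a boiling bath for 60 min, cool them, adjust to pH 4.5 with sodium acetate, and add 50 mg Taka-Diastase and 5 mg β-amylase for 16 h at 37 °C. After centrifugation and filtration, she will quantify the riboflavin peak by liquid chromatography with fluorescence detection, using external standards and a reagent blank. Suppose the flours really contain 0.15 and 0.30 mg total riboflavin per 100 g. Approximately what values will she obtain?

Let's follow the vitamin from flour to detector. We start with free riboflavin plus FMN and FAD, much of it held noncovalently by proteins. Hot dilute acid releases these flavins and cleaves much of the FAD to FMN. Riboflavin tolerates heat in acid well, and we are avoiding its main enemies, light and alkali.

Since we count only the riboflavin peak, we should ask whether the enzymes finish removing the phosphate. Any surviving FMN would elute separately and be missed. The β-amylase only helps digest starch, so we depend on the phosphatase activity in crude Taka-Diastase, which varies between lots. How badly would it have to perform? If, for illustration, half the vitamin were phosphorylated, a 20% shortfall would require 40% of that pool to survive. Here we have 100 mg of enzyme preparation per gram of flour, a pH that suits acid phosphatase, and sixteen hours to convert at most a few nanomoles. Phosphate from the flour could slow the reaction, but these are generous conditions, and a small residue is likelier than a large one. An FMN spike would readily check an unfamiliar lot.

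We might also read high because the enzymes bring in riboflavin of their own. Our samples contain only 0.75 and 1.5 µg, so even 0.1 µg would be noticeable. However, the reagent blank contains the same enzymes, and subtracting it removes that contribution. With a final volume of roughly 25 mL, we have about 30 and 60 ng/mL from the flours, comfortably measurable by fluorescence.

So we expect her to obtain approximately 0.15 and 0.30 mg per 100 g after blank correction. Ordinary recovery losses might lower both by roughly 5 to 10%, while preserving the twofold difference.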